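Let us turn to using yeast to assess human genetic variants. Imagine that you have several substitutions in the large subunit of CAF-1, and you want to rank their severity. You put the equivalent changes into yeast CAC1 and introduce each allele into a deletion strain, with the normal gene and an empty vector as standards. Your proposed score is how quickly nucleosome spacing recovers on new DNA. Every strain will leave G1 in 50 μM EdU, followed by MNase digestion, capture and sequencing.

Look at the empty vector. That strain is cac1Δ, and it anchors your whole scale. An EdU dose that suits normal yeast can trip its checkpoint and cripple S phase, so your ranking could partly measure sensitivity to the label. Collecting later leaves that stress in place. The evidence is qualitative, and we don't know how your variants respond. You would find out by checking replication and checkpoint activation with and without EdU.

For a common scale, label every strain by weight. Grow them on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until the DNA is heavy throughout. Give alpha factor for ninety minutes, continue it for sixty in light medium, and release at 23°C without analogue. Fix through S phase, digest with MNase, and separate the purified DNA on caesium chloride gradients. Sequence the replicated heavy-light and unreplicated heavy-heavy fragments, check that replication spreads similarly from origins, and score the spacing difference between fractions over time.

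You won't see DNA much younger than five minutes, so a variant with only a very brief defect may look normal.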